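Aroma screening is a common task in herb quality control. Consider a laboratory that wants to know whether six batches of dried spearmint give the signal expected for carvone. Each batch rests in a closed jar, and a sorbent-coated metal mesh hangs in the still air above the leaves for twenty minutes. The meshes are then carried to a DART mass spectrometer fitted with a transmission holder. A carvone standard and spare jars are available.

The choice of sample mounting depends on what actually enters the gas. Powders can blow into the inlet, and bare dried leaves can scorch and crumble, leaving debris that contributes to later spectra. Such materials benefit from being clamped inside a filter-paper cone. In this example, however, the leaves stay in their jars. The mesh carries only compounds collected from the air, so it should be analysed uncovered in the ordinary way. Wrapping it would merely obstruct desorption.

Place each mesh in the transmission holder with its coated area on the gas axis. Acquire in positive mode at a temperature within the coating's rated range, keeping position and exposure time constant. Begin with a mesh from an empty jar, continue with replicate meshes from the batches and finish with one exposed to the standard. Insert further blanks after intense signals.

Look for protonated carvone near m/z 151.112. A repeatable peak well above the blank is consistent with its presence. Isomers such as thymol share that mass, so use GC-MS when the identity must be certain.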